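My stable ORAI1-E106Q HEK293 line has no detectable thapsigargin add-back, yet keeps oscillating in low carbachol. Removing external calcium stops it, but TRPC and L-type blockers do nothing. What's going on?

You probably still have a few working ORAI channels. E106Q has to mix with native subunits to inhibit them, so some channels escape, and even mixed channels may still conduct. Oscillations need only a trickle to top up the stores, which can be too small to see by add-back. That fits both the calcium dependence and the inactive blockers.

Test it with 5 µM gadolinium in HEPES buffer without phosphate, bicarbonate or BSA, and separately with 10 µM GSK-7975A for 30 minutes. Avoid millimolar gadolinium, which traps calcium and sustains oscillations. If both leave only the first few spikes, residual ORAI is the likely answer. Stable lines often drift, so sorting for high expression or thawing an early passage may help, though HEK293 cells can keep spiking even with good E106Q expression. Use ORAI triple knockouts if you need a true null.

Less likely, carbachol is opening a store-independent route that thapsigargin doesn't recruit. Arachidonate-regulated channels are the usual candidate, though they contain ORAI1 and should also be suppressed by E106Q. Continued spiking in triple knockouts would point to entry outside the ORAI family.

If neither blocker works, also repeat the removal acutely with nominally calcium-free buffer, since prolonged EGTA can drain stores and make store-driven oscillations look dependent on influx.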